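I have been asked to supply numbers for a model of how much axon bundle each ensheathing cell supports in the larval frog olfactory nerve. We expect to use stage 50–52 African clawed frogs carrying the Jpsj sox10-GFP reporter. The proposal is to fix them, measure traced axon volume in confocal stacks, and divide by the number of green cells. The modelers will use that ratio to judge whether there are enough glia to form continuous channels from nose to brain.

Everything downstream rests on the cell count, and GFP would give me the wrong one. At this age the line marks only occasional round cells, generally near the surface. Vimentin marks on the order of 300 spindle-shaped cells that enclose bundles throughout the nerve. Dividing by the green count would hugely inflate the volume per cell and could persuade the modelers that continuous channels are impossible.

I will trace the axons three days ahead of fixation by putting 10 kDa fluorescent dextran in the nasal cavities and delivering six alternating-polarity pulses (15 V, 25 ms, 2 Hz). For staining, I can use an hour of 4% formaldehyde at room temperature, 300 µm horizontal slices, 0.2% Triton X-100, and an hour's block in 2% normal goat serum. Mouse anti-vimentin 14h7 then goes on at 1:250 for two nights at 4°C, with an overnight secondary at the same dilution.

Other labs' results are mixed, so I want to see the overlap myself. My first three or four nerves will also get chicken anti-GFP, with known GFP-expressing tissue beside them. If most wrapping cells are green, the reporter will serve after all.

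Next I will reslice each stack, count the cells whose processes ring the dextran, and divide axon volume by that count over the same stretch of nerve. Both measurements must end before the bulb, where radial glia contain vimentin too.

What do I tell the modelers these cells are? Ensheathing glia are the best bet on shape, placement and numbers, with fibroblasts a possible minority. As for the missing GFP, a reporter restricted to immature precursors would explain it, and so would a transgene that is off or dim in Sox10-expressing sheath cells. I would need an endogenous Sox10 stain before writing "Sox10-negative."

I will order the antibodies and supply axon volume per vimentin-positive wrapping cell.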